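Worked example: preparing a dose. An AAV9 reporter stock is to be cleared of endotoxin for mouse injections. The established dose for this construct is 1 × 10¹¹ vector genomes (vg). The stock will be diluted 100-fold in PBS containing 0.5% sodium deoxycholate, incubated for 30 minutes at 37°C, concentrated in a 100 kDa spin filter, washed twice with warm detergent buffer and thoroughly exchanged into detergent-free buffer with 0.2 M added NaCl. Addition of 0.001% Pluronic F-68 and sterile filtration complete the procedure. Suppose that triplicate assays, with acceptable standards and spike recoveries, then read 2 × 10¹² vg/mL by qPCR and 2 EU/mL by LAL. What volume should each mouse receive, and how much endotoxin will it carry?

The arithmetic holds provided the cleanup leaves both the vector and the assays working, so the detergent deserves a look first. Deoxycholate breaks endotoxin aggregates into pieces that pass the filter, but it could also damage particles, leaving genomes that qPCR counts even though they cannot transduce. AAV9 has no lipid envelope, however, and tolerates this detergent at 37°C, so appreciable inactivation is unlikely. Losses on the membranes and plastic are already accounted for because you titre after the final filtration, and the salt and Pluronic limit later aggregation and sticking.

Leftover detergent could also disperse endotoxin and make LAL read low, which a fresh spike does not completely exclude. But deoxycholate's small micelles and monomers wash through a 100 kDa membrane, and its effect on endotoxin largely reverses on removal. With thorough exchange, acceptable recoveries and only 0.001% Pluronic, substantial masking is unlikely.

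The added salt makes the preparation hypertonic, at roughly 700 mOsm/kg if the base is PBS. That matters little for a small intravenous dose, which blood dilutes at once, although it would deserve attention for injection into the eye or brain.

Each mouse should receive 1 × 10¹¹ vg divided by 2 × 10¹² vg/mL, which is 50 µL, carrying 0.1 EU. For a 25 g mouse that is 4 EU/kg, just under the customary 5 EU/kg limit for systemic injection, and a 20 g mouse would be at the limit.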